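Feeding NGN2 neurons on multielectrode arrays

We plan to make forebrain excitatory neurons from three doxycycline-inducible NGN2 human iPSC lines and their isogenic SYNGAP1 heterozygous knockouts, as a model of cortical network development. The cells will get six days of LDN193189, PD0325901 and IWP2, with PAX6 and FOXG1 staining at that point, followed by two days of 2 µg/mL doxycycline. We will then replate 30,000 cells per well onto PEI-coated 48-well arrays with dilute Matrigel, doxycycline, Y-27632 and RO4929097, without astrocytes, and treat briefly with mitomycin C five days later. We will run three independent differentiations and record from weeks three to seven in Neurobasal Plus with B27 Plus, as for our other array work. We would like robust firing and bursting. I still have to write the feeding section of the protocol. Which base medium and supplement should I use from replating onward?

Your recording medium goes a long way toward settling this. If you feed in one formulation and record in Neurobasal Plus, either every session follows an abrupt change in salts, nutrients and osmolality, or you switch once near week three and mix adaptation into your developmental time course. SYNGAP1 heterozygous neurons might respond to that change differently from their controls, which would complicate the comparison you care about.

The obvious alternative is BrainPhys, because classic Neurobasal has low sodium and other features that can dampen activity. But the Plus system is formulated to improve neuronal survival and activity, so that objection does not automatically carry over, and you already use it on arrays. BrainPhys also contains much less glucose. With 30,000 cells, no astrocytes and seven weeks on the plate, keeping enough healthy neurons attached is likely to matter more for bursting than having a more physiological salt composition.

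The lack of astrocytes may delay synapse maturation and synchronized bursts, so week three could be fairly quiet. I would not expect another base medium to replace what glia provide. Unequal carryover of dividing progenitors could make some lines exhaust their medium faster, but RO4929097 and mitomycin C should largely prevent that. If progenitors are still present at replating, though, could the medium change what they become? Your staining comes before induction, and two days of NGN2 may not fix regional identity. B27 supplements ordinarily contain vitamin A, whose product retinoic acid pushes young neural cells toward posterior fates, and the Plus recipe is undisclosed. Immediate exposure therefore risks undoing part of your forebrain patterning, and good firing would not reveal it.

The medium change need not fall near your recordings. I would replate in standard Neurobasal with B27 without vitamin A, including your listed additions, and stay in it for the first week. Then move every line to Neurobasal Plus with B27 Plus, once Notch inhibition and mitomycin should have left mostly postmitotic neurons. That allows a week or more to adapt before you collect data. Continue with half changes, recording at a fixed interval after feeding. Because the switching day is a judgment, confirm in sister wells at two weeks that FOXG1 and TBR1 are present and posterior HOX expression is low.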